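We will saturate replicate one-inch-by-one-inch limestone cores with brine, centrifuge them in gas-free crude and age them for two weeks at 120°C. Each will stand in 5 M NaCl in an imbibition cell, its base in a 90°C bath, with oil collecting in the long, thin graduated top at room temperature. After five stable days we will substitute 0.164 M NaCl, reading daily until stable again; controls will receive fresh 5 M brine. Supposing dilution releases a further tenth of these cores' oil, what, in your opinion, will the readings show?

The design compares dilution with a simple brine change, after the initial imbibition has levelled off. That is the right comparison, because any oil dislodged by handling, or still emerging slowly, should appear in the controls too.

The expected volume is small but readable. A core one inch in diameter and length has a bulk volume of about 13 mL. Assuming roughly 15–25% porosity and 70–80% initial oil saturation, it holds about 1.5–2.5 mL of oil. A further tenth is therefore roughly 0.15–0.25 mL, which spans many divisions in a narrow tube graduated to 0.01 or 0.02 mL.

With a bath at 90°C for many days, one might wonder whether evaporation would remove that much. It would require the collected oil to be warm and appreciably exposed to air. Here, the oil leaves the core under brine and rises into a room-temperature tube, where it has a tiny exposed surface and a long, narrow path for vapour to escape. The crude is also gas-free. Any loss should be very small beside the expected gain, and the controls have the same geometry. Cooling shrinks the oil by roughly 5% relative to bath temperature, but that would move a ten-point gain by only about half a point even if uncorrected.

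The readings should show an initial rise in 5 M brine, followed by the five-day plateau. After dilution, oil should begin accumulating again, probably over days to weeks as salt diffuses out of the pores, and then settle at a second plateau. The controls should stay essentially flat. The diluted cores should finish about ten percentage points of original oil above their first plateau, roughly 0.2 mL each, clearly showing the extra recovery.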